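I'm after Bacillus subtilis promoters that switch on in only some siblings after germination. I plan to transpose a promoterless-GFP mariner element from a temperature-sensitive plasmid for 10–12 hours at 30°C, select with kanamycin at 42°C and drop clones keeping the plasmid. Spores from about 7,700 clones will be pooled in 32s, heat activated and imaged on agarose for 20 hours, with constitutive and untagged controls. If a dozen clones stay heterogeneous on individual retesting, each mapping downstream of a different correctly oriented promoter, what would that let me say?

The signal begins with an insertion that places GFP under a neighbouring promoter. A clone could acquire a second copy during growth at 30°C, leaving the mapped site unrelated to the fluorescence. However, mariner transposition in such systems occurs in a small minority of cells, so double insertions should be uncommon, roughly a few percent of selected clones. Discarding plasmid-retaining clones removes the transposase and fixes the genotype. Siblings then share the same insertions, and two steadily expressed copies would merely make them all brighter. An extra copy might misassign one hit, but it is very unlikely to explain twelve.

The clone next passes through sporulation and heat activation. Insertions that block sporulation or germination drop out, as do those in essential genes, which limits coverage without creating false hits. GFP made during sporulation can persist in the spore, but time-lapse imaging distinguishes that starting signal from a later rise, and the untagged control establishes autofluorescence.

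On the pad, mixed genotypes in a pool of 32 can mimic heterogeneity, but individual retesting removes this explanation. Uneven germination or local growth conditions could also make some cells look dark. These would affect the constitutive control too, and a 20-hour record allows siblings to be compared at the same stage of outgrowth. Variation beyond that control is therefore best attributed to transcription at the insertion site.

The result would support saying that the screen identified a dozen loci whose promoters are expressed heterogeneously among genetically identical cells after germination, under these conditions. It would not establish bistability, a function for the variation, or a complete inventory. Since an insertion may disrupt a gene that regulates its own promoter, a fusion in an otherwise intact strain is the natural follow-up for any locus chosen for mechanistic work.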